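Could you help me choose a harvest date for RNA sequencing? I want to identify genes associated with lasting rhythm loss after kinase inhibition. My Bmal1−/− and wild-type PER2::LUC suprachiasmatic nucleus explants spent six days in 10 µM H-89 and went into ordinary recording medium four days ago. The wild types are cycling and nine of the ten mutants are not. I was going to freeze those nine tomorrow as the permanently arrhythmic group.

Postpone the harvest, because that group may not be permanently arrhythmic. Although H-89 is reversible, Bmal1−/− explants usually need two medium changes to restart, even when wild types need one. Sequencing now could profile a temporary pause.

Transfer all explants into fresh drug-free medium tomorrow and record for at least another week. Assign groups afterward, counting repeated peaks with baseline-like spacing as recovery. This behavior is not widely confirmed, so let those traces decide. If most mutants restart, you may have no lasting rhythm loss to sequence.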